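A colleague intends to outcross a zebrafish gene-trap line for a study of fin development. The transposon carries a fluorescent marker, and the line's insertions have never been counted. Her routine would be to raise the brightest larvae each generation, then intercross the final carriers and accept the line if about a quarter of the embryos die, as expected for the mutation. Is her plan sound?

Neither brightness nor lethality identifies a locus. In Drosophila marked with mini-white, a second insertion can give darker eyes, separate during backcrossing and also be homozygous lethal, so choosing the strongest marker can discard the intended allele. For her fish this is a risk to check. She should raise each brightness class separately and test individuals by PCR with one primer in the transposon and one in the trapped gene, alongside transposon-internal and genomic controls. She should keep whichever line gives that junction product, whether it is bright or dim.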